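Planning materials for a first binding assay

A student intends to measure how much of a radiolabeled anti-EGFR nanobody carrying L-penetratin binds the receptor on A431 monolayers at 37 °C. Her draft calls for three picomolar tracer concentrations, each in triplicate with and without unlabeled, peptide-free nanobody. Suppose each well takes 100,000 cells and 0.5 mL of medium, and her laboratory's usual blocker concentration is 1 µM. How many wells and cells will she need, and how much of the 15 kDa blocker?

The draft requires 18 wells, but she should budget for 36, because the whole layout must be repeated on receptor-free cells.

Total minus blocked binding measures receptor binding when the blocker removes all receptor binding and nothing else. With this conjugate, that cannot be assumed. Excess peptide-free nanobody blocks part of its binding even on nominally receptor-negative HEK293 cells. Any displaced off-target binding inflates the difference, while incomplete competition shrinks it, so the result is not even a guaranteed minimum.

1. Obtain verified receptor-free cells, ideally an EGFR knockout of A431. A line that is only reputed to be negative may carry a little receptor, in which case subtracting its drop would remove real signal.

2. Count the wells. Two lines, three concentrations, two blocker conditions and three replicates make 36 wells. These require 1.8 million cells of each line.

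3. Calculate the blocker. Eighteen blocked wells hold 9 mL. At 1 µM, that is 9 nmol, or 135 µg of nanobody, before pipetting losses.

4. Assay both lines together, matching tracer, blocker, temperature, incubation time and washes.

5. For each line and tracer concentration, calculate the drop as mean total counts minus mean blocked counts.

6. Compare the receptor-free drop with replicate scatter. A drop beyond scatter means that some blockable signal is receptor-independent. If there is none and competition is complete, ordinary subtraction is reasonable.

7. If there is a drop, first try the following correction: estimated receptor binding = A431 drop − receptor-free drop. This correction is unvalidated and assumes equal displaceable background on the two lines, so present it as an estimate beside the uncorrected value.

Any A431 result obtained before the control is available should be called "blockable" binding. For the full assay, the student should prepare 36 wells, 3.6 million cells divided between the two lines, and 135 µg of blocker plus a pipetting allowance.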